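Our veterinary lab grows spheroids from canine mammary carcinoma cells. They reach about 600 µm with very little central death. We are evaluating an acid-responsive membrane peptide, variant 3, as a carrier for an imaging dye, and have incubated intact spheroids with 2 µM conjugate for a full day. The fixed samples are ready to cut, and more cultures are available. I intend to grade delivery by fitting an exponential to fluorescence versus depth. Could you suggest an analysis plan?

An exponential fit is the standard way to estimate penetration, but it assumes an inward decline that your probe may well not produce. This peptide is a pHLIP, and after a day its retention in acidic tissue can outweigh its slow entry. Anticipate moderate surface adsorption, a dip around 50-100 µm, and a core much brighter than the edge. No single decay length describes that curve.

1. Give matched cultures the non-inserting control K-pHLIP at 2 µM for 24 hours, preferably carrying the same dye.
2. Cut 5 µm cryosections through the equator, because glancing cuts can miss the brightest region.
3. Subtract background and average intensity in 20 µm shells.
4. Report where the active conjugate climbs past the dip while the control stays low. That region represents acid-dependent delivery. Give no targeting credit for a rim that both peptides stain.

The expectation comes from one colorectal line, so your canine cells need their own check. Should the center be dim, vary incubation time and spheroid diameter separately to distinguish inadequate delivery from insufficient acidity.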